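Reading hastily, I'd take every patch of viral Gag protein in an injected chick embryo as evidence of the delivery vector. Some patches come from viral genes the bird inherited, even in certified pathogen-free flocks.

I'd also blame any difference between a mutant virus and its repaired partner on the edit, although the stocks can harbour many unrelated mutations. Both mistakes give the experiment credit for what the material brought along.

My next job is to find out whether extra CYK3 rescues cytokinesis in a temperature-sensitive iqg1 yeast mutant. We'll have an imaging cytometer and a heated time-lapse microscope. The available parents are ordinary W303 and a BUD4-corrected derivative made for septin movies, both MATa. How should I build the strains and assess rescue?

Either parent brings its own division machinery, whose contribution I could mistake for the suppressor's. Truncated Bud4 is inherited baggage, like the chick's Gag, and my parents are an unequal pair, like the viruses. Simply matching them, though, could hide a rescue that needs the other allele.

That happens under DMA2 overexpression, for unknown reasons. Hyperactive Tem1 restores septin clearance and growth with either allele, but division by flow cytometry only with the truncation. I can only suspect something similar for CYK3.

So I'll make BUD4 a variable, building control, mutant, suppressor and combined strains in both parents. After confirming the defect in each background, I'll score septin clearance, ring constriction, completed division and growth separately, and only then compare alleles.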